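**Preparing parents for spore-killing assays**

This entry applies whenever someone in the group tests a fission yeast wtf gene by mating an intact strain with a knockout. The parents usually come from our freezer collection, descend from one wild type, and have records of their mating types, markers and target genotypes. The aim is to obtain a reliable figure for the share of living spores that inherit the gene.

1. Identify the target's closest paralogs, especially antidote-only ones, because ordinary crosses can convert these into suppressors that reduce or mask drive.
2. Sequence each completely in both strains being mated, using unique flanking primers, because a shared pedigree cannot exclude conversion.
3. Align them with the reference and driver, because copied tracts or changed repeat counts flag candidates.
4. Replace a suspect stock, or delete the locus in both parents, because either parent can pass on protection.
5. Cross with and without the candidate, because sequence alone cannot establish suppression.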